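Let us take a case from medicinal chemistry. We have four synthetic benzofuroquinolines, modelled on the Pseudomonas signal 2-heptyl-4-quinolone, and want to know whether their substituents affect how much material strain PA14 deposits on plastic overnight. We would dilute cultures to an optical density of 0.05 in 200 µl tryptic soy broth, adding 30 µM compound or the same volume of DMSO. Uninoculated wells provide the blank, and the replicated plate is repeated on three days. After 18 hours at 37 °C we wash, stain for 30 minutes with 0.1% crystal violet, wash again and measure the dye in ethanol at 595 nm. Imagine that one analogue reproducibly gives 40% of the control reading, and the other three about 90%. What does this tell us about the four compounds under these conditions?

Crystal violet stains attached cells and matrix together, so after subtracting the blank we have a measure of how much material stays on the plastic through washing. The controls contain the same DMSO, and agreement across three days makes uneven washing an unlikely explanation for so large a fall.

We might wonder whether the active analogue simply slows growth. That would matter if we were claiming a specific action on biofilm formation or quinolone signalling, and we would then need growth curves and a signalling assay. Our question, however, is how much material is deposited, and a smaller deposit counts whether it comes from fewer cells, weaker attachment or less matrix. Because the compounds share a scaffold and were tested at one concentration, we can attribute the contrast to their substituents.

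We conclude that substitution does matter. At 30 µM over 18 hours, one analogue reduces PA14's attached biomass by about 60%, while the other three have little or no effect, their 10% reductions being close to ordinary assay scatter.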